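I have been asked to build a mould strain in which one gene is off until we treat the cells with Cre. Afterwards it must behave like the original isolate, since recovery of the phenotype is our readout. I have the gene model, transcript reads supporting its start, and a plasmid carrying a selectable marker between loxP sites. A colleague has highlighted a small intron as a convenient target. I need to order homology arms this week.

I should put the cassette about 7 bp upstream of the start codon, with no native bases removed. There it cuts the coding sequence off from its promoter, while the bases beside the start stay as they were.

The highlighted intron would probably give me a good off state too. My worry is what Cre leaves behind, namely 34 bp of loxP and any cloning sequence outside the repeats. It is tempting to assume splicing will dispose of that. But fungal introns are often only around 50 bp, and such an insert can weaken the gene considerably with every splice signal intact. A loxP hairpin may be responsible, though this is unproven. The same leftover upstream can cost almost nothing.

Before ordering, I will write out the post-Cre allele, trim spare bases, and confirm that the sites point the same way and introduce no start codon.

Support for this choice is limited, and other groups report mixed outcomes. I will therefore identify several excisants by PCR, plate them with the original isolate and disrupted parent from equal inocula, and compare how soon and how strongly the trait appears.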